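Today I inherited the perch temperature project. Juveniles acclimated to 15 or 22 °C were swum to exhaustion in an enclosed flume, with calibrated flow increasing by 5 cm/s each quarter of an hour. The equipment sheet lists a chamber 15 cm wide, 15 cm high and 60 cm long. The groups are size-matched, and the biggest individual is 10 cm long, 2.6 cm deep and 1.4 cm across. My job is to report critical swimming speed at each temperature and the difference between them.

I should use the standard calculation and compare the groups as they stand. The thing that would have stopped me is a chamber that was snug around the fish. When a body takes up nearly a tenth of the cross-section, water speeds past it and the tail stroke tends to be restrained, even without touching the walls. That can cost around a fifth of the measured speed, and the usual correction formula leaves most of the loss in place. In that case I would want new runs at under 5% blockage, preferably about 2%.

My biggest perch works out at π × 2.6 × 1.4/4 = 2.9 cm². Dividing by 225 cm² gives 1.3%, already roomier than that target. The chamber also offers six body lengths, where I would ask for four. Nothing here calls for repeat runs.

So for each fish I'll take the last fully completed speed and add 5 × t/15 cm/s, where t is the minutes swum in the unfinished stage. Then I'll give both group means and their difference with confidence intervals, and put the chamber dimensions in the methods.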